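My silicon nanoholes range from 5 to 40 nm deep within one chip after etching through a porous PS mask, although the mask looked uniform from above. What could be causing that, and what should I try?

Most likely, the pores have varying amounts of PS, PMMA or brush at their bottoms, so the silicon starts etching at different times. Top-down SEM won't show this. Try a directional oxygen descum series of 5, 10 and 15 seconds, watching for pore widening.

Native oxide is next, especially with HBr or chlorine etches. Add a 5 to 10 second CF4 breakthrough after the descum. If the shallow holes are consistently narrower, suspect etch lag and try lower pressure.

Cleave a chip before etching to look for plugs. Thick ones call for a better neutral layer or a film nearer one period thick. If the mask erodes too soon, use a thin oxide hard mask.

If those depths came from AFM, confirm them in cross section, since the tip may not reach the bottoms.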